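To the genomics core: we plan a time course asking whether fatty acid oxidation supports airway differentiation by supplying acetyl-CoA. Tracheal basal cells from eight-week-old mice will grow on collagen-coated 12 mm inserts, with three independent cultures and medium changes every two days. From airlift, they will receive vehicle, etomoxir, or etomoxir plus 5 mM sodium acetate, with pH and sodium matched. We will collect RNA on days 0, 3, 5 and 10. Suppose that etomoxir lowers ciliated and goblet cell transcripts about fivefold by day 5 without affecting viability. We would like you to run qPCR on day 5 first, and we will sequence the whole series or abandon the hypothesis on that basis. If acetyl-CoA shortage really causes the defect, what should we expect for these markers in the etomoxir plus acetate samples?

The natural prediction is that acetate brings the markers back, since acetyl-CoA synthetases bypass the CPT1 step that etomoxir blocks. Because you would abandon the hypothesis on a negative, though, we need to ask whether rescue could fail even if you are right.

Sodium and pH are matched, and viability is unchanged, so those are unlikely explanations. Day 5 is early in differentiation, but a fivefold deficit leaves ample room to see recovery. Running out of acetate is also unlikely at 5 mM with feeding every two days.

What remains unmeasured is whether acetate actually restores acetyl-CoA in these cells. That requires uptake, enough ACSS1 or ACSS2 in the relevant compartment, and free CoA, which high doses of etomoxir can sequester. If conversion is poor, the markers would stay low without your hypothesis having been tested.

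The design also assumes that acetate is otherwise harmless to differentiation. Sustained millimolar acetate can alter histone acetylation and signal through short-chain fatty acid receptors, so it might itself lower or delay these transcripts and conceal a rescue. Equally, it might raise them independently of etomoxir and mimic one. None of your three arms would reveal either effect.

If shortage is the cause, we therefore expect markers such as Foxj1 and Muc5ac to rise above etomoxir alone, probably only partway to vehicle. We are only moderately confident of seeing that, and unchanged or even lower values would not by themselves refute the hypothesis.

We will run day 5 first, with two additions. Please include an acetate-only arm from each of the three cultures, and set aside parallel day 5 inserts from every arm, rapidly quenched and frozen, for acetyl-CoA measurement should rescue fail. Sequence if acetate raises the markers proportionally more with etomoxir than without it. Drop the hypothesis only if etomoxir did not lower acetyl-CoA, or if acetate restored it and was harmless alone while the markers stayed low. Otherwise, keep the RNA, because the question will still be open.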